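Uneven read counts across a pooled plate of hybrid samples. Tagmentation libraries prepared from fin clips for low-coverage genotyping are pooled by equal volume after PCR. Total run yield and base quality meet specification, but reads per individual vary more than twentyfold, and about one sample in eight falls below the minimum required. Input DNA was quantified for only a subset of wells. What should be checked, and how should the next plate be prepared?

The likeliest cause is variable DNA input, carried through to the reads by equal-volume pooling. Fin clips differ widely in yield, and good overall run metrics point to a problem before sequencing.

Quantify all extracts and any leftover individual libraries with a fluorescent dye assay, then plot reads against concentration and plate position. Check fragment sizes for a few good and failed wells.

- If reads follow input, normalize the DNA. Too little gives weak libraries, while too much can leave long fragments that amplify and cluster poorly.
- If failures had adequate DNA, suspect degradation or inhibitors such as ethanol and EDTA. Re-extract degraded samples, and bead-clean those that amplify better after dilution.
- If failures follow rows, columns or edges, check pipetting and plate sealing.
- If libraries look good but reads are missing, search the undetermined reads for sample sheet errors. Indexes that fail across plates need replacing.

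For the next plate, dilute every extract to the concentration your protocol specifies, often 1 to 5 ng/µL for scaled-down reactions, in 10 mM Tris. Keep transfers at 2 µL or more where possible, and include a blank and a known good sample. After PCR, quantify each library, pool equal masses (or equal moles if sizes differ), and bead-clean the pool. A two- to threefold spread for most samples is a reasonable target.

If individual pooling is too laborious, group libraries into three or four concentration bins with one volume per bin. For routine large batches, normalization plates or bead-linked tagmentation save work, provided there is enough DNA to saturate them. A shallow test run followed by repooling gives the best balance.

Keep the unpooled libraries, since weak samples can often be topped up without repeating the preparation. Remake those with high duplication, and check whether dropouts concentrate in one family or site, which could bias the analysis.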